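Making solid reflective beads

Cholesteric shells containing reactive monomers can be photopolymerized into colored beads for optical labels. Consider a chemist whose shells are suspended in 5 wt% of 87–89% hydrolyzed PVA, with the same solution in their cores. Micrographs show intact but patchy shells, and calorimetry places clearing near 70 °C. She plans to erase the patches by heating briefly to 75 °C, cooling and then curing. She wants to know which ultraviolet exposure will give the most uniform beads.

Curing fixes whatever texture is present, so thermal history must be settled before exposure. The proposed heating step threatens the whole batch. Shells protected by 5 wt% of 80–89% hydrolyzed PVA can reach the isotropic phase unharmed, only to burst seconds into their return to the cholesteric phase. Even with a better stabilizer, clearing leaves fans of randomly oriented helices that reorganize very slowly.

First, measure the clearing onset, Tc, of the complete mixture, including monomers and initiator, since additives shift it.

Second, decide whether any operation truly requires crossing Tc. Uniform reflection does not. Produce the shells in the cholesteric phase and anneal them there until their color is even.

Third, match the stabilizer to that decision. The existing PVA is suitable if the shells stay several kelvin below Tc. It starts turning the anchoring from tangential toward normal about 1.5 K below clearing, or about 3 K below with 6% hexanediol diacrylate, and curing there would trap focal conic domains. If clearing is unavoidable, use at least 98% hydrolyzed PVA at 5 wt% in both aqueous phases, dissolving it at 90–95 °C. A 99+% grade (85–124 kg/mol) eliminates the anchoring change, while a 98% grade (13–23 kg/mol) leaves a few domains on the thin side. Either should save the shells, but neither restores their optical quality.

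Fourth, put a small uncured sample through the entire schedule, making any approach to Tc at about 0.3 K/min. Begin filming before cooling, and count whole shells on either side of each cycle. After clearing, isolated birefringent islands suggest impending failure, whereas even brightening suggests survival. Respond to bursting by raising hydrolysis first. This check matters because the evidence is qualitative and confined to one family of short-pitch mixtures. Other liquid crystals or 1 wt% PVA may suffer less.

Finally, compare ultraviolet exposures on portions of one annealed, never-cleared batch, and choose the shortest that gives solid beads with even reflection.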